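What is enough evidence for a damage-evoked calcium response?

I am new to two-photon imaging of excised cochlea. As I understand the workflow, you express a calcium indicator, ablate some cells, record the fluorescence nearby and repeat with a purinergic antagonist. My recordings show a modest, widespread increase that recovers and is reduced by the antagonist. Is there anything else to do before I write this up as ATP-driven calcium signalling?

Yes, you should repeat the experiment in tissue that has no indicator. The epithelium itself can brighten after damage, recover over roughly a minute and respond less under PPADS. The suspected cause is an optical change as ATP makes supporting cells shrink. Recovery and antagonist sensitivity are therefore expected whether or not you are measuring calcium.

Take several indicator-negative littermates, since a single quiet preparation proves little. Hold age, cochlear turn, imaging depth, laser power, detector gain and lesion size constant. In each cochlea of both genotypes, make one lesion without drug and another at a fresh site with it. Add untreated pairs to reveal order effects.

Subtract background, then subtract the mean of the 30 seconds preceding each lesion to obtain ΔF. A calcium interpretation needs brightening that traces expressing cells, a ΔF clearly above the negative tissue, and a larger reduction with the drug.

Calcium waves after damage are well established, and bright, crisp cellular signals are probably mostly genuine. The competing signal is much less well characterised, so check its size on your microscope.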